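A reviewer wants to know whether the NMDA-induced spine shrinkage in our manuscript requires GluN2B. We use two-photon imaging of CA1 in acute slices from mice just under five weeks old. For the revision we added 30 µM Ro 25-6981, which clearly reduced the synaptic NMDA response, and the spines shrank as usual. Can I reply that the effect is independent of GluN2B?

No, because you would get that result even if GluN2B were essential. Your recording shows that Ro reduced ion flow, but this shrinkage runs on agonist binding and the GluN2B cytoplasmic tail. Ro sits on the amino-terminal domain and leaves that route working.

Give the reviewer a conantokin-G experiment, since that peptide competes with agonist at GluN2B. Soak slices in 2 µM peptide or vehicle for 40 minutes, and maintain it through a 30-minute baseline, your usual NMDA pulse and another hour of imaging. Compare relative spine volume over the final ten minutes, planning on eight or nine animals per group initially. If GluN2B is required, expect only around a quarter of the usual shrinkage to remain.

Should the spines shrink normally, verify that your peptide cuts isolated NMDA receptor field potentials by about two-thirds. Should it protect them, write that the result supports a requirement for GluN2B-containing receptors. Those may also contain GluN2A, and the peptide's selectivity is only partly characterized, so a stronger claim needs genetics.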